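In enterococci lacking all sortases, a pilus subunit can look covalently anchored to peptidoglycan. It is undetectable in the medium and in mild SDS and LiCl washes, yet appears when mutanolysin digests the wall. This usual fractionation pattern therefore cannot establish covalent anchoring. Run a sortase-null mutant beside the wild type before making that claim.

The likely reason is that mild washes break only some non-covalent interactions, while wall digestion also frees tightly bound or trapped protein. Alternatively, protein held at the membrane or inside the cell could escape during digestion. The mutant control is needed either way.

The misleading pattern holds for mostly monomeric EbpC in exponentially growing Enterococcus faecalis OG1RF ΔbpsΔsrtA. Include the control before relying on fractionation for other proteins or Gram-positive species too. Washes remain informative when they do release protein, as with unanchored pilus polymers: material gently washed off intact cells is not covalently bound to the wall.

1. Grow the wild type alongside a strain lacking all sortases. Deleting only the housekeeping sortase can leave a pilus sortase active. A sorting-motif mutant is an alternative that tests dependence on the motif.
2. Collect the medium. Treat separate cell aliquots with 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), buffer alone, and mutanolysin in 0.5 M sucrose with protease inhibitors. These are workable conditions, and the LiCl wash can release protein that SDS misses. The washes are not a like-for-like comparison, so temperature or timing could be responsible rather than the reagent.
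3. Blot all fractions from both strains together, loading equal cell equivalents (optical density multiplied by culture volume). Probe a known wash-extractable protein to confirm that the washes work, and a cytoplasmic marker to detect lysis. Correct any lysis before interpreting the blot.
4. Look for a shift into the mutant's medium or washes. This supports sortase-dependent or motif-dependent anchoring, even if substantial signal remains in the wall digest.

If the strains look alike and you still need to claim a covalent bond, first test whether the protein stays with purified walls after boiling in SDS. Direct proof requires chemical evidence, such as identifying the peptidoglycan-linked peptide by mass spectrometry.

By default, describe a wash-resistant protein as "tightly cell-associated and released by wall digestion," and reserve "sortase-dependent anchoring" for protein that shifts in the sortase-null mutant.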